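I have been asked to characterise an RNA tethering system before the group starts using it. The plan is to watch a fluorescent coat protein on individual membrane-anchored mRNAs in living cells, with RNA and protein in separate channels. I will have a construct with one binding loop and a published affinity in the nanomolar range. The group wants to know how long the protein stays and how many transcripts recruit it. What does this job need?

I can't choose a frame interval from that affinity. Tandem PP7 coat protein also binds tightly, yet averages about 3.6 s on one loop of anchored mRNA in U-2 OS cells. Our value may differ, but slow imaging would miss most visits of that length.

So dwell comes first. I'll start with sparse labelling and 100 ms exposures, speeding up if pilot visits don't cover several frames. Then I'll divide traces into on and off states and analyse the on-times.

A vanished spot might have bleached. I need the RNA still visible, an eightfold span of laser powers, and a loop about tenfold weaker. If stronger light shortens dwell, I'll turn it down and claim only a lower bound. Steady dwell that shortens on the weaker loop gives me an approximate residence time.

Recruitment needs its own, more heavily labelled movies. One colocalisation of at least 8 s within 5 min is a workable criterion for PP7, and I'll check that a no-loop control scores near zero with ours. I'll deliver two separate measurements and keep that filter off the dwell data.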